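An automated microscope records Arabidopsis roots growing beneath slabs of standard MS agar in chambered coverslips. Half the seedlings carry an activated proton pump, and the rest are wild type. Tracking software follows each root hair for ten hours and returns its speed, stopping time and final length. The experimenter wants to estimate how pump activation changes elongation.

The slab is never refreshed, so exported protons accumulate around the hairs being tracked. Final length is mean speed multiplied by duration, L = vT. Activation can raise v while external acidity cuts T enough to reduce L.

Buffer sets how readily that happens. MES has a pKa near 6.1, and its unprotonated fraction is 1/(1 + 10^(6.1 − pH)). This falls from about 0.28 at pH 5.7 to 0.07 at pH 5.0, where even wild-type hairs shorten. MES at concentration C therefore absorbs about 0.21C over that interval. The standard 0.5 g/L, roughly 2.5 mM, absorbs only 0.5 mmol of protons per litre, whereas 10 mM absorbs about 2.1.

Because a single medium confounds pumping with acid exposure, record both genotypes at equal ages under slabs of each strength, initially at pH 5.7. Compute D = mutant length − wild-type length, replicating by seedling, and test D(10 mM) − D(2.5 mM). A negative D that becomes zero or positive implicates acidification. This calculation establishes no optimum, so if pH still falls, try more MES while checking wild-type growth.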